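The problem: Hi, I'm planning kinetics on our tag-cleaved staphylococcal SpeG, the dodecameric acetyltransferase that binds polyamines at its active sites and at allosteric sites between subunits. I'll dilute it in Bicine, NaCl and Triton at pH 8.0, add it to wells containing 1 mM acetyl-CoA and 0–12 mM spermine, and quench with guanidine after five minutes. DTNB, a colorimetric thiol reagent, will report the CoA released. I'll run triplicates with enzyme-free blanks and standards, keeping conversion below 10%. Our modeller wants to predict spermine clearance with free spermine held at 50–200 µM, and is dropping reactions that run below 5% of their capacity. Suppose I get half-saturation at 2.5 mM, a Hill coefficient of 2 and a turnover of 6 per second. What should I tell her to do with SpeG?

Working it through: Taken at face value, your fit puts SpeG at 0.04% of capacity at 50 µM spermine and 0.6% at 200 µM, so she would drop it. That depends on your curve describing an enzyme continuously exposed to those concentrations.

Could binding have depleted free spermine? Making less than 100 µM CoA in five minutes at 6 per second implies at most about 55 nM active sites, far too little for that. Substrate exhaustion is covered by your conversion limit, and nonenzymatic CoA release by your blanks.

The enzyme's history is more troubling. You dilute it without spermine, so it first meets its allosteric ligand when the clock starts. Sites between subunits can couple binding to rearrangement or assembly, which may be slow at nanomolar protein concentrations. If activation takes minutes at low spermine but seconds at high spermine, a single endpoint undercounts the low rates. That would give a reproducible sigmoid with an inflated midpoint. I don't know that your SpeG does this, but neither triplicates nor low conversion would distinguish it from equilibrium cooperativity, and her model needs the settled rate.

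Could the error be large enough to matter? With a Hill coefficient of 2, half-saturation would have to fall about threefold, to 0.87 mM, to reach her cutoff at 200 µM. With a coefficient of 1, even your present midpoint gives 7%. Either change is plausible. Your fit also predicts less than 1 µM product in her range, around DTNB's practical limit, so those rates would be largely extrapolated.

Tell her to keep SpeG in provisionally. Preincubate it with 50, 100 and 200 µM spermine and a saturating reference for about half an hour, start with acetyl-CoA, and quench at several times alongside your original order of addition, running long enough to get measurable slopes. If the settled rate at 200 µM remains below 5% of the saturated rate, she can drop it. Otherwise, she should retain it using those directly measured rates.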